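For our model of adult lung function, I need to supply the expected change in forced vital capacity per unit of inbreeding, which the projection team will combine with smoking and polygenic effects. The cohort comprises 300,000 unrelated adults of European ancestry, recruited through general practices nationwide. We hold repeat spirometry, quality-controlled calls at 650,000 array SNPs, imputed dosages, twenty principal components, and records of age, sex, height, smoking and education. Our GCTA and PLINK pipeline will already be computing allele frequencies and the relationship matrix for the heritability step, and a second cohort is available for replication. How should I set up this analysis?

The convenient route is to take an inbreeding coefficient from GCTA while it builds the relationship matrix. However, that measures each person against pooled allele frequencies, so someone from a differentiated European subgroup can look inbred merely through ancestry. Its slope also depends on how the markers tag causal variants. The projection team needs a transferable unit, and the fraction of the autosomes in long runs of homozygosity is closer to that. My 650,000 array SNPs are ample for calling those runs without imputed dosages.

Unrelated participants can still have related parents, so the relatedness filter doesn't remove my signal. If the coefficient has a standard deviation near 0.005 and residual FVC one near 0.6 litres, the standard error would be about 0.2 litres per unit, or 14 mL for the offspring of first cousins. That is rough but encouraging.

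People with related parents may also differ in upbringing and deprivation. Principal components and education absorb only part of this, and a second cohort could share the bias, so some confounding remains a risk. They also tend to be shorter, but that is plausibly part of the effect itself. Adjusting for height, as spirometry analyses usually do, would remove a pathway that the team's smoking and additive polygenic terms won't restore. Smoking does belong in my regression, because they will add it separately.

I'll call runs of at least 1.5 Mb in PLINK, divide their total length by the autosomal length covered, and regress each person's mean acceptable FVC on that fraction, with age, age squared, sex, smoking, education and the twenty components, using robust standard errors. Height stays out unless the projection already models the height lost through inbreeding. After repeating this in the second cohort, I'll supply the slope in litres per unit with its confidence interval and the observed range of inbreeding over which it applies.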